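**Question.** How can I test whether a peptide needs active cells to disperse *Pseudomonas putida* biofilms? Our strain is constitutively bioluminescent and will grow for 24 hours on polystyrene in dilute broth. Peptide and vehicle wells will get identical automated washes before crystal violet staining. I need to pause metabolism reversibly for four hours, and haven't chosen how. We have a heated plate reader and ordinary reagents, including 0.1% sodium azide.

**Best answer.** Most people would worry about washing off biofilm, but your identically washed vehicle wells account for that.

The harder part is creating a state that counts as zero. Standard ways of disabling something often merely weaken it, and the remainder can support a normal response. Autophagy researchers meet this when a supposedly nonbinding mutant keeps most of its partners, possibly through nearby contacts, and its continued function makes binding seem irrelevant.

If you reach for that preservative solution, your cells may likewise keep enough metabolism to respond, and you would conclude that the peptide doesn't need them. Established *Salmonella* biofilms in dilute broth take about 6% (w/v) azide for two hours to silence, sixty times what you have. The evidence is narrow, so find your own dose.

Make up 0.5–10% in your medium, using a fume hood because the solid is potentially lethal. Track luminescence every 15 minutes beside azide-free biofilms, and pick the lowest concentration that reaches background and stays there for four hours. After pretreatment, apply peptide or vehicle, each with azide maintained or removed. Rinse before any acidic step, and verify that azide alone preserves biomass. Dispersal that disappears during arrest and reappears on washout points to a cellular response.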